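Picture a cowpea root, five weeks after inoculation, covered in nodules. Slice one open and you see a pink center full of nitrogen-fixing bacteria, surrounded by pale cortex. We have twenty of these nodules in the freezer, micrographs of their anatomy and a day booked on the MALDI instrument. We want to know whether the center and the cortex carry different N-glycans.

Fix those nodules in 10% formalin for a full day, and embed them in paraffin. You will be tempted by the cryostat, since they are already frozen. But that shortcut can leave you with nothing, where you might otherwise expect a couple of dozen glycans. Why? Perhaps the proteins wash off unless crosslinked, or perhaps dehydration hides their glycans. The cause is unsettled.

Next, cut seven-micrometer sections onto conductive slides, bake, remove the wax and rehydrate. Steam them for thirty minutes in citraconic buffer at about pH 3. Now, if you learned on PNGase F, you will reach for water. Leave the acid there and dry the slide! Our enzyme is PNGase H+, whose optimum is near pH 2.6. Spray it on, allow two humid hours at 37°C, add matrix and image.

I should warn you that the evidence is narrow, and experience varies from lab to lab. So try a single section before your booking. Can you find xylosylated and core-fucosylated glycans? Are the cracks dark? If so, go ahead and compare center with cortex.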